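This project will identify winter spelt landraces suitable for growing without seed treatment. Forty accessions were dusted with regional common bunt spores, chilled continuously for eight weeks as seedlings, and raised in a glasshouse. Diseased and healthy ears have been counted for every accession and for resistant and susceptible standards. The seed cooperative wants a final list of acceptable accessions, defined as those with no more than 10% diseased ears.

**Role of existing data.** Glasshouse counts will provide a rough ranking and identify strong resistance, but will exclude no accession. In bread wheat, lengthy chilling followed by indoor culture can send lines above 10% that would pass outdoors. Normal standards and a good correlation between settings can both conceal this. Its extent in spelt is uncertain, so we will compare indoor and outdoor verdicts for each accession.

**Primary data.** All entries will receive the original spore lot at 0.75 g per 100 g of seed. They will be field-sown in two successive autumns, into soil at 5–10 °C, with at least two randomized blocks and about 140 plants per plot.

**Outcome.** Incidence will equal 100 × ears with any bunted spikelet / all ears. Passes will not be accepted where the susceptible standard falls below 50%.

**Decisions.** Rejection will require repeated field incidence above 10%. Borderline or inconsistent entries will be resown outside. Entries failing only under glass will be retained as possibly environment-sensitive, or left unresolved if they cannot overwinter. No common conversion factor will be fitted.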